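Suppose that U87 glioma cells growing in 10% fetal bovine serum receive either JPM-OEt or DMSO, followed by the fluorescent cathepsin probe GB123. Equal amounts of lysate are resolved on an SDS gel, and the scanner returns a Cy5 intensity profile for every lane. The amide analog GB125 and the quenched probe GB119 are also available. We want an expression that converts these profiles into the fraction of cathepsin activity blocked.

Begin with the ways in which dye reaches a band. Active cathepsins react with the warhead and give a signal C at roughly 24–35 kDa. Serum albumin carried into the lysate gives a signal A near 66 kDa, because non-quenched Cy5 probes label it without the warhead and the association survives SDS-PAGE.

After background subtraction, and ignoring minor bands, the uninhibited lane totals C + A. An inhibitor that blocks a fraction f of activity leaves albumin labeling in place, so with equal carryover its lane totals (1 − f)C + A. The amide cannot react with cathepsins, so its lane shows strong albumin alone.

Comparing whole lanes therefore gives:

Apparent inhibition = 1 − [(1 − f)C + A]/(C + A) = fC/(C + A).

This falls below f whenever albumin contributes. If A happened to equal C, complete inhibition would look like half inhibition. No general ratio of A to C is established, so the remedy is to measure the cathepsin bands apart from albumin.

1. Pretreat for one hour with 50 µM JPM-OEt or 0.1% DMSO.
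2. Label each condition for four hours with 1 µM GB123 or GB125, and include vehicle alone to establish the blank.
3. Scan the whole gel. Expect the 66 kDa band with both probes, and record its contribution.
4. Keep only bands that the inhibitor suppresses, showing dependence on activity, and that GB125 does not label, showing dependence on the warhead. Investigate any cathepsin-sized amide band.
5. For each retained band, calculate f = 1 − (intensity with inhibitor)/(intensity with DMSO).

GB119 makes A small, apparently because albumin does not release its quencher. It also changes C, since it reports mainly cathepsin L and may miss B.

The algebra is general, but the evidence for albumin labeling is qualitative and confined to one probe family. Check the amide lane in every new system.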